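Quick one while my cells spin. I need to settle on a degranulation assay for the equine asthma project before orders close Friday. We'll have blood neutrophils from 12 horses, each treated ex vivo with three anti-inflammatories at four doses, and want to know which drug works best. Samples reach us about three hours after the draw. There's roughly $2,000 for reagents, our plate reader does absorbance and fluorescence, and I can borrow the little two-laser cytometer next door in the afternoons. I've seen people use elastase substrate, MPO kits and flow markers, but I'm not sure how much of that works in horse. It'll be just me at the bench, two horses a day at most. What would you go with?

Go with supernatant MPO activity using TMB. It works in horse, needs no antibodies and should cost a few hundred dollars.

Pretreat 200,000 cells per well in triplicate for 30 minutes at 37°C, then add cytochalasin B (5 µg/mL) and A23187 (1 to 5 µM) for 30 minutes. Avoid fMLP, which stimulates equine neutrophils poorly. Develop supernatants, stop with acid and read at 450 nm. Include unstimulated, vehicle and Triton lysis controls, keep the sample delay consistent, and compare inhibition curves within each horse.

Pilot on one horse, adding each drug to stimulated supernatant too, because many anti-inflammatories inhibit MPO directly. Order fluorogenic elastase substrate as your fallback, plus zymosan to opsonise with horse serum, since ionophore can bypass upstream drug targets. Any steroid will need a few hours' pretreatment.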